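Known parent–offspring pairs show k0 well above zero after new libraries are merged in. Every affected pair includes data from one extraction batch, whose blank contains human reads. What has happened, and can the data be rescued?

The batch was most likely contaminated with human DNA during extraction. Foreign alleles make a parent and child appear to share nothing at some sites, which inflates k0. The earlier data should be sound, and the new libraries may be partly recoverable.

First rerun the pairs without that batch, which should return k0 to near zero. Then assess each new library separately, estimating contamination from mitochondrial reads and, in males, the X chromosome with ANGSD or hapCon. Compare each library and the blank with the earlier data and with staff haplotypes. The rescue depends on what you find:

- Undamaged reads in the blank point to modern DNA from handling or reagents, the likeliest source. Keep only reads with terminal deamination, for example using PMDtools with a threshold of 3, then mask the damaged ends before genotyping. Expect to lose most reads, and note that this won't work on fully UDG-treated libraries.
- Damaged reads in the blank, especially if they match another sample, point to ancient cross-contamination. Damage filtering cannot remove this, so exclude the mixed libraries.
- A library that cleanly matches the wrong person indicates a swap, and can be reassigned once the records confirm it. Check the index sheet too, particularly if the blank looks like a full sample.

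Merge back only libraries that match their individual, show contamination below roughly 2 to 3%, and leave k0 near zero in the known pairs. Low coverage can itself distort k0, so compare filtered data with clean data downsampled to the same depth. For modest modern contamination, KIN's contamination correction may preserve more information than filtering.

If too little survives, use the earlier data alone or extract again with fresh reagents, ideally after a brief dilute bleach treatment of the bone. New libraries from the same extracts would carry the same contaminant. Check everyone else in that batch as well, because people without known relatives could be equally affected without it showing.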